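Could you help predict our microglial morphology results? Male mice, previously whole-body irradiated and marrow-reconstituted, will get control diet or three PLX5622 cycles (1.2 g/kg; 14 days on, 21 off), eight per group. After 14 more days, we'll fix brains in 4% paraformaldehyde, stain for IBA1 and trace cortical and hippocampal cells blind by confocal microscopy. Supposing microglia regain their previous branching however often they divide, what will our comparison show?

Your assumption would predict no difference if the cells returning after each cycle were descendants of resident microglia. In an unirradiated mouse they would be, because the few survivors of PLX5622 rapidly divide and refill the brain.

Whole-body irradiation changes that. Unless the head was shielded, it impairs the ability of resident microglia to proliferate and makes the brain receptive to circulating monocytes. On control diet, residents still occupy the tissue, so marrow-derived cells should remain a minority. Once PLX5622 empties that space, marrow-derived cells can take over much of it, and three cycles give them repeated opportunities. These cells express IBA1 and develop processes, but they generally remain less elaborately branched than true microglia, even with the five weeks of recovery you allow. Your stain will count both populations as microglia, and blind tracing cannot separate them.

To identify them, add a donor marker if your graft has one, or co-stain for P2RY12 and TMEM119, which are usually lower in engrafted cells. To test repeated division itself, use unirradiated or head-shielded mice.

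As designed, expect **the treated mice to have less ramified IBA1-positive cells in both cortex and hippocampus**, with fewer branch points and shorter total process length. That difference would mainly reflect replacement by marrow-derived macrophages, even though division leaves microglial branching intact.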